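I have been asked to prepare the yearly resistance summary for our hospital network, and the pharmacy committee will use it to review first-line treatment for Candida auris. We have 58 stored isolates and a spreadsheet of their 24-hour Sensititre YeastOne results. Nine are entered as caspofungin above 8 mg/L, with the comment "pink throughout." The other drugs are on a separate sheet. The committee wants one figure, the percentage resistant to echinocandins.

I can't count those nine yet. Wild-type C. auris can turn every caspofungin well pink while its growth is inhibited, so counting by color could inflate my percentage. I'll replate them, examine the well bottoms at 24 hours, and take the lowest concentration with about half the control's growth, whatever the color. Only rows without that reduction stay off-scale. Then I'll check the color-read micafungin and anidulafungin MICs for all 58, sending anything above 0.25 mg/L for FKS1 sequencing. Growth reading is off-label, so I'll validate it against sequenced isolates before the figure goes out.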